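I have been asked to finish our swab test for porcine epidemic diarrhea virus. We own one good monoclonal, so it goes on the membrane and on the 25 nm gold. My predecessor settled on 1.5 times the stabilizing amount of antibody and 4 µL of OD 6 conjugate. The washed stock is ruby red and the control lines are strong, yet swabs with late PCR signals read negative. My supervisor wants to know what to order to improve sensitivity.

Before ordering more of anything, I should think about the sequence of binding. Virus mixes with gold in the pad and travels with it, then has only moments at the test line. Since both use one antibody, the detector could take the available epitopes and carry the virus straight past. Weak swabs would suffer most. Washing removes free antibody but leaves all the bound detector, and repeated epitopes can still be covered. A healthy red color says nothing about this.

So either my loading or my OD could be too high. Still, the explanation is inferred from line intensity, and other labs' experience is mixed. Some strips are best near OD 0.5, while others benefit from extra gold until background interferes at OD 4–6. I have to look both ways.

First, I will remeasure the stabilizing minimum by adding graded antibody to OD 1 gold, challenging with salt, and taking the lowest dose that preserves an A540/A620 of about 3.

Second, I will make conjugates at 0.5, 1, 1.5 and 2 times that dose, block and wash them, and take spectra. The leanest might aggregate.

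Third comes the part that matters most. Every conjugate goes onto strips at OD 0.5, 1, 2, 4, 6 and 8, always in 4 µL. That brackets both inherited settings. I will log nominal antibody per strip as loading in µg/mL at OD 1 × OD × 0.004 mL.

Fourth, I will run negative, weak and clear positive swab extracts in duplicate, plotting line intensity and background against both settings. Fading with extra detector would suggest masking. Darkening when I dilute the sample would instead suggest a classical hook or matrix interference.

Fifth, I will pick the strongest stable condition with clean blanks, widening the search if it lands on an edge. If necessary, I can then try more capture antibody or another running buffer.

Finally, I will compare old and new detection limits on replicated serial dilutions. The order can wait until then.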